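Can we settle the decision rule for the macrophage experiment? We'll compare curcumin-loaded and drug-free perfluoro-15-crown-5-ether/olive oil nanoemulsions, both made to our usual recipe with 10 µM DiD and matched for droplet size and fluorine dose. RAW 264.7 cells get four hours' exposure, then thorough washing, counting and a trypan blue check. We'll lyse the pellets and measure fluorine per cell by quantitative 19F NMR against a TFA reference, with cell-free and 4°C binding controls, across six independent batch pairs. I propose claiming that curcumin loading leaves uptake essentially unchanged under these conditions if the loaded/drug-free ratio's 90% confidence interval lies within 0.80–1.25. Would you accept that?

Curcumin's color and fluorescence could complicate an optical comparison, particularly with DiD sharing the droplets, but your endpoint doesn't depend on either dye. You are counting fluorine nuclei. Curcumin is diamagnetic and should sit in the oil or surfactant rather than the fluorocarbon, so there is little reason to expect it to alter the signal per fluorine under quantitative acquisition. The crown ether resonance is also well separated from TFA.

The next issue is whether fluorine in the pellet represents uptake. These droplets are dense and could settle, survive washing or stick to cell surfaces. Your cell-free control reveals carryover, and the 4°C control estimates surface binding. Matching size and fluorine dose removes the obvious reasons for one formulation to reach the cells faster. Toxicity could distort the comparison too, but counting accounts for cell loss and trypan blue would reveal substantial membrane damage. If curcumin changes endocytosis in living cells, that is part of the effect you want to measure.

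That leaves the rule itself. Requiring a 90% interval to fall within preset bounds corresponds to two one-sided tests at the 5% level, which is the right logic for claiming equivalence. Your bounds are symmetric on the log scale, so the natural calculation uses one log ratio per batch pair, with five degrees of freedom. Allowing a 20% decrease or a 25% increase is a defensible meaning of essentially unchanged for cellular uptake.

With six pairs, the interval extends about 0.82 standard deviations either side of the mean log ratio. An observed ratio of one would therefore pass if the standard deviation of the log ratios were below about 0.27, with less room as the ratio moves off center. Noisy batches could leave you without a conclusion, but they would not make the rule too permissive. An interval crossing a bound would simply mean that equivalence had not been shown.

Yes, I would accept the rule and the claim, limited as you have it to these conditions. Run the experiment as proposed.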